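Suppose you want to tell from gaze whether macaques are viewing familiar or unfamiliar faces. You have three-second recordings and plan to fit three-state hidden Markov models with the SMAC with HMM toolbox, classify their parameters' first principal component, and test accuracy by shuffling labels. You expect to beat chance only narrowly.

**What could one fit conceal?** In two-second human gaze on film stills, with this toolbox, one component and within-condition scaling, random seeds shift accuracy a few points and flip weak significance. If macaque recordings behave likewise, your verdict could be luck.

**Why won't shuffling reveal that?** It reuses the same fitted models.

**What should you do?** Learn scaling, component and classifier from training data only. Refit everything under 10 preset seeds, testing each against the same 2,000 shuffles that respect your design. Report all ten, and call the finding fragile if significance changes.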